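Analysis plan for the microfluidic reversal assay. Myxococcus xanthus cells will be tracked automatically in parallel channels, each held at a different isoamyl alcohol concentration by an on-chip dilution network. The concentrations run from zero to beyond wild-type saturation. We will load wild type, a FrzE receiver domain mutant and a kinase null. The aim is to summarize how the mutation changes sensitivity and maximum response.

Each channel's count arises from Frz signaling driving a polarity switch, which can apparently stall under excess signal as well as too little. Because the receiver domain is a brake, its mutant can outpace wild type in dilute channels yet approach the null in concentrated ones. A saturating fit would misreport this as a weak maximum response. We will therefore plot reversals per tracked hour without imposing a shape, locate the crossover, and compare strains on each side. Any collapse will be retested with the amplifier FrzZ also deleted, and recovered reversals will support over-signaling.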